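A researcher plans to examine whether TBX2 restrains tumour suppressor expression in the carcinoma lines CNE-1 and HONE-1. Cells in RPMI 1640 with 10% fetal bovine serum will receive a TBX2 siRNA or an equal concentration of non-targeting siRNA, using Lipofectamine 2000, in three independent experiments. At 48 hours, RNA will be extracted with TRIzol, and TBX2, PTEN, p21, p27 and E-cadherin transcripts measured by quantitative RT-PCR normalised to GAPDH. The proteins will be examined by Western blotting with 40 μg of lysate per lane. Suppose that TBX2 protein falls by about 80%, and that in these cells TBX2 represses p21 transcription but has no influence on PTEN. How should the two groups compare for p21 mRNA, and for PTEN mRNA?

I start with what removing a repressor should do. If TBX2 holds back p21 transcription, losing about 80% of the protein should release a good part of that restraint. The p21 transcript turns over within hours, so 48 hours leaves ample time for it to approach a higher level. PTEN, being independent of TBX2 here, has no corresponding reason to move.

I do wonder about the transfection itself, because cationic lipid and introduced RNA can stress cells, and p21 is a stress-responsive gene. But both groups receive the same reagent and the same concentration of siRNA, so that background should be shared. To erase the difference, it would have to drive p21 so hard that relieving repression added nothing, or affect the control cells much more strongly. Neither is likely at ordinary, well-tolerated doses. Both groups might differ from untransfected cells, but that is not the comparison being made.

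I also consider effects particular to the TBX2 siRNA sequence, which a non-targeting control cannot match. An unintended target could influence either transcript, but it would have to oppose the p21 response strongly or happen to alter PTEN, and nothing here suggests that. A second sequence would strengthen a causal claim without changing my prediction.

So I expect p21 mRNA, normalised to GAPDH, to be higher in the TBX2 siRNA group than in the non-targeting group in both CNE-1 and HONE-1. The size of the rise cannot be calculated from the 80% knockdown, since it depends on how strongly TBX2 represses the promoter. I expect PTEN mRNA to be about the same in the two groups, with a ratio near one.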